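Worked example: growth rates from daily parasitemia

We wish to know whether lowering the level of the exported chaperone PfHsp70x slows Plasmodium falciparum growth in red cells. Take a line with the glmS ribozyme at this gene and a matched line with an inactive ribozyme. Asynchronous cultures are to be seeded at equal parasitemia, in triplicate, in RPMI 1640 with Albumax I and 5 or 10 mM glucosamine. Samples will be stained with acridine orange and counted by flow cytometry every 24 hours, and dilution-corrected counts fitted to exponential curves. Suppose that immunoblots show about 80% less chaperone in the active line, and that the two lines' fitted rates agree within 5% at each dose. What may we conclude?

Glucosamine is taken up and converted to glucosamine-6-phosphate, which makes the glmS ribozyme cleave its own transcript, lowering protein output. The inactive ribozyme leaves the transcript intact. Millimolar glucosamine can itself slow parasites, but both lines receive the same doses for the same time, so that cost is shared. It would hide a defect only if it nearly stopped both cultures, and here both yield exponential growth rates that agree at two doses.

We may therefore conclude that lowering PfHsp70x by about 80% does not appreciably slow asexual growth in red cells under these culture conditions. The parasites multiply at the control rate with roughly a fifth of the usual chaperone.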